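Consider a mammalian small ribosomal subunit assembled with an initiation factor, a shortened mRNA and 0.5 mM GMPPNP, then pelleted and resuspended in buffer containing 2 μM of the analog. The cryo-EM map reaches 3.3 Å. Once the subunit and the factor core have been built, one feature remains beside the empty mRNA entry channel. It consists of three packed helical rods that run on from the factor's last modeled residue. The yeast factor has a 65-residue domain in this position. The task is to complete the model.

Build this feature as protein, starting from the yeast domain. A nucleotide supplied during assembly would deserve the first trial if the empty channel held an isolated density of about 0.5 kDa, because such a reagent may persist through pelleting and dilution. Here, three helices continuous with the factor amount to roughly 7 kDa, which GMPPNP cannot explain.

1. Align the mammalian and yeast sequences over the domain itself, since extensions can diverge while the core stays similar.
2. Prepare a homology model or a predicted structure of the mammalian domain, and dock it as a rigid body.
3. Trace the connection from the last modeled residue, using bulky side chains to establish the register.
4. Refine against one half-map with secondary structure restraints, and check the fit against the other.
5. Omit any loops that the local resolution does not support.

If the connection, helix lengths and side chains agree with the sequence, report the feature as the factor's domain and describe its contacts with the subunit in the ordinary way.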